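Dear student,

A blank is supposed to show what happens with just one contribution missing. For ATP production in starved Zymomonas bacteria, a mutant without ATP synthase's catalytic portion looks ideal. Yet its other ATP production is also weak, for reasons unknown. Whenever we disable something, what we meant to preserve needs testing too.

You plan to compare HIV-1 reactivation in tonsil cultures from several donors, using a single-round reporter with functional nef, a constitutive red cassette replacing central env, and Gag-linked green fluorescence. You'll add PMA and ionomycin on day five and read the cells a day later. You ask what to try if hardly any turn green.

Your reporter likewise assumes that only one function is gone, and its flat response could be as misleading as that blank. Here we can name the vulnerable machinery. The cassette interrupts the tat/rev intron and can deplete both proteins, weakening transcription and RNA export. You could wrongly conclude that tonsil cells impose unusually stubborn latency.

Treat this as a possibility to test, since laboratories disagree and your tissue may differ. Before adding stronger drugs, transfect the reporter alongside its parent and quantify spliced tat/rev against gag. Low RNA with poor stimulation would point to the construct. Borrow a version whose cassette follows the second tat and rev exons, although it lacks Nef. Run both across several doses and compare at similar total infection, because heavier infection alone can shrink the latent share.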